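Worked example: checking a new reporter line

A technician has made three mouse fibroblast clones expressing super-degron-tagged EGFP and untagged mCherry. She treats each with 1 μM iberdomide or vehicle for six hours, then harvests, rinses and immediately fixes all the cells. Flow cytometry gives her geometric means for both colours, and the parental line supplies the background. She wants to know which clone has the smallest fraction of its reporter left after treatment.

A generous dose causes trouble when living cells must rebuild the protein after washout. After 0.1–1 μM iberdomide, tagged EGFP rises at 3 h and declines again by 6 h, even with a repeat wash. Recovery experiments therefore start near 10 nM, which depletes almost as rapidly and permits a lasting return to about 70%. These cells, however, were fixed as treatment ended. They have no recovery period, so the 1 μM data can be analysed in the ordinary way.

For each sample, select the mCherry-positive cells and calculate R = (EGFP − background)/mCherry from the geometric means. The fraction remaining is R for the treated sample divided by R for the same clone's vehicle sample. Because fixation can alter fluorescence, the vehicle and parental cells should be fixed in the same manner.

A responsive clone should retain roughly a tenth of its signal or less. The technician can rank the clones by this fraction and choose the lowest, using replicate wells to judge whether small differences are meaningful.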